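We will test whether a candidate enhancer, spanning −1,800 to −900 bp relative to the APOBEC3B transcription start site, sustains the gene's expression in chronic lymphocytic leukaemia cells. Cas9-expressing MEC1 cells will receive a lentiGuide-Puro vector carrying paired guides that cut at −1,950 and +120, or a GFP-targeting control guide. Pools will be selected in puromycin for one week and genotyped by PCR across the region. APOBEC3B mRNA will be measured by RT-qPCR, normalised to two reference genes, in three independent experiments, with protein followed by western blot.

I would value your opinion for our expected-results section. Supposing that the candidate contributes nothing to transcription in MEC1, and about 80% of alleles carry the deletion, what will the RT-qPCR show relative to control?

Let's draw the locus and follow the message from its origin. The candidate runs from −1,800 to −900, but our cuts fall at −1,950 and +120. We therefore remove about 2,070 bp, including the proximal and core promoter, the transcription start site and the first 120 transcribed bases. A deleted allele cannot initiate its normal transcript, whether or not the candidate does anything.

Where could message still come from? RNA made before editing should largely have decayed or been diluted over a week of selection. An alternative start site or upstream read-through could supply some downstream RNA, but it would have to approach the native promoter's strength to hide the loss, and we have no reason to expect that. This leaves the 20% of alleles without the deletion. Some will carry inversions or small indels at the cuts, so their output may be somewhat below normal.

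Next we turn that RNA into a qPCR signal. Primers that also amplify the closely related APOBEC3A or other family members could raise the apparent remainder, so we need an APOBEC3B-specific amplicon. Our reference genes correct only for input, and the GFP-guide cells keep both promoters intact, so neither comparison separates promoter loss from enhancer loss.

We should expect APOBEC3B mRNA at roughly 20% of control, perhaps a little lower, or about 2.3 cycles later, with protein falling as it turns over. That would look like a strong enhancer effect even though the candidate is inert. To test the candidate, we should move the +120 guide to around −850, keeping the promoter intact, and retain the original pair as a positive control for loss of expression. With that design, an inactive candidate should give approximately 100% of control.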